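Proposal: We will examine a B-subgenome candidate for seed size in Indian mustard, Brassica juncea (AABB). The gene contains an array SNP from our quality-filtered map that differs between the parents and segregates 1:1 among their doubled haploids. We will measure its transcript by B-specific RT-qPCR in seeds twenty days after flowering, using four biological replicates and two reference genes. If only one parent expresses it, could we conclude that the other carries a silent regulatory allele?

Review: This inference needs the gene to exist in both parents, and the only support comes from an assay that may not distinguish it from a very similar one. Wherever two things can produce a reading, losing one may change the reading without abolishing it, and the change passes for ordinary variation.

The second source here is the A homoeologue. A parent without the B gene could still receive a SNP call, yet yield no B transcript. You would report silencing and go looking for mutations in a promoter that isn't there.

In oilseed rape, a marker with contrasting parental calls and 1:1 segregation can sit within a segment lost from one parent, apparently by reading the homoeologue. For mustard this is a suspicion, but its similar genome organisation justifies a preliminary aim establishing copy presence.

Please put all the markers, including those removed for missing data, in physical order, and look for a stretch that fails in one parent and a consistent half of the progeny. Also amplify parental genomic DNA with primers matching both A and B, across bases that distinguish them, and Sanger sequence it. Both copies together should give double peaks at those positions, while A-only peaks would suggest that B is missing. Propose a regulatory explanation only if the non-expressing parent proves to have the B gene.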